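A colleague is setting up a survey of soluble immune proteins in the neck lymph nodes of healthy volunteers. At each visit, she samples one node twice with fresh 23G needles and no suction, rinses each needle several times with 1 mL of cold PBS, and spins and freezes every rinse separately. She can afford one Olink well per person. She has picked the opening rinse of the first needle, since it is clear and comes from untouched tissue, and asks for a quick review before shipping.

Ship the second needle's first rinse instead. A needle holds only microliters, so rinsing dilutes its contents about a hundredfold, and poor recovery can matter more than blood. Second passes tend to give richer, more consistent profiles, even when pink. Don't add the weaker later rinses.

To check carryover, fill an identical needle with the volunteer's finger-prick blood, rinse with 1 mL of PBS, and process identically. Using one detection rule, count aspirate proteins undetected in that control; expect many. Evidence for this preference is thin, so compare both passes in a few volunteers.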